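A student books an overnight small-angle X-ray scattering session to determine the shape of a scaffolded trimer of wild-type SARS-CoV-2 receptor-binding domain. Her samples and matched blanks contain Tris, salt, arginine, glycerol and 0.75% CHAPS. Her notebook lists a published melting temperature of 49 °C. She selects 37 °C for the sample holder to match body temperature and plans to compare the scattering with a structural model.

Question 1: What would she actually measure?

She would measure a roughly half-unfolded mixture. The midpoint is around 37 °C in this buffer, whereas 49 °C applies without detergent.

Question 2: How should she set the holder?

She should record a fluorescence melting curve in her formulation and stay below its onset, 10–12 °C beneath the midpoint, which means about 25 °C.

Question 3: Does detergent always cost 12 °C?

No. Effects differ in size and direction, and even here CHAPS's role is unconfirmed. Each protein–detergent pair needs checking against a detergent-free control.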